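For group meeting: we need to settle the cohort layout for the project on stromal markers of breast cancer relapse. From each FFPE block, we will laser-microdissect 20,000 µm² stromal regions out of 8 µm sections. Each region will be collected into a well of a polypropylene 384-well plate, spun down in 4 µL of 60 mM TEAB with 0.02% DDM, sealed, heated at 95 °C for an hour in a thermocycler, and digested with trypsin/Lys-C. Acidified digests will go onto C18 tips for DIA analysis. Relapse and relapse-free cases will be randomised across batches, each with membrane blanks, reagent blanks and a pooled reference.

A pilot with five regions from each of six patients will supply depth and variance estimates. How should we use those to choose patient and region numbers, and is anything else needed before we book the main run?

Each region is only 0.16 nL of tissue, and in stroma much of that may be collagen, so we could see far fewer proteins than an epithelial sample would give. Still, the pilot measures exactly that, and the small volume and DDM should limit surface losses, so we have no reason to change the chemistry yet. Our blanks, pooled reference and randomisation already cover background and batch drift.

Relapse belongs to the patient, which means extra regions only sharpen each patient's mean. The variance of that mean is the between-patient variance plus the within-patient variance divided by the number of regions. If the two components are equal, moving from one region to three cuts it by a third, while moving from three to five saves only another tenth. Six patients will estimate the between-patient part loosely, so taking it at face value risks an underpowered cohort.

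What could mislead us even with enough patients is where we cut. Stroma beside tumour nests, immune aggregates and distant scar probably differ more than our outcome groups do. If relapsing tumours are more infiltrative, stray carcinoma cells could also pass as stromal markers. We cannot tell how large that bias would be, but batch randomisation would not remove it.

So before the pilot, let's have a pathologist, blind to outcome, mark regions under one rule for tumour distance and epithelial exclusion, and keep that rule throughout. We then estimate both variances on log2 intensities for consistently detected proteins, taking three regions per patient, or five if within-patient variance clearly dominates. For 80% power at a screening threshold of 0.001, each group needs about 34 times the variance of a patient's mean divided by the squared log2 difference, or roughly 50 patients for a standard deviation of 0.7 and a 1.5-fold change. We book using an upper confidence bound on that variance.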